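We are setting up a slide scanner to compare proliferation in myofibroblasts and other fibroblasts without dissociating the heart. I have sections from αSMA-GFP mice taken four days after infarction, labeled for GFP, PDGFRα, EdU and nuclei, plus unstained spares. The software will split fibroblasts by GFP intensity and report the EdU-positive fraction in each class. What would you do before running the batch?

Your nongreen class will contain most of the myofibroblasts, blurring any proliferation difference. At four days, this reporter detects only around one in five cells containing αSMA, although those it detects are mostly genuine. Changing instruments cannot reveal GFP that is absent. Add an αSMA antibody to the panel on your spare sections, exclude vessel walls, and classify fibroblasts by the protein. Because the shortfall is only thinly documented, count the overlap in both directions yourself. Reserve GFP classification for a later stage, such as day 10, once co-staining confirms agreement there.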